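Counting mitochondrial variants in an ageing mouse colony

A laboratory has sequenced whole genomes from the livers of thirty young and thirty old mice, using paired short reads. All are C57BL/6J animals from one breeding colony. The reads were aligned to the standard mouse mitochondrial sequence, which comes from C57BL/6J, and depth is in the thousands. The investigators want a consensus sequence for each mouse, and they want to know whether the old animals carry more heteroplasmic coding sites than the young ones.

Before counting, ask how each group is related to the reference. In species with deeply divergent maternal lineages, animals far from the reference can show many false mixed sites, even with high depth, strict mapping quality and a 15% allele threshold. Such animals must be remapped to a sequence from their own lineage before they are filtered or compared.

Here, both age groups belong to the inbred strain that supplied the reference. The alignments are already matched by lineage, so the usual analysis is appropriate.

1. Keep the existing alignments and remove duplicates. Retain properly paired primary alignments with mapping quality above 30.
2. Tally bases of quality 20 or more at each coding position. Mark a position as missing if fewer than five reads remain.
3. Call a position mixed when its minor allele fraction is at least 0.15. Use identical settings for both ages.
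4. Build each consensus from the majority bases, marking mixed positions with ambiguity codes and missing positions with N.
5. Count the mixed and missing coding positions in each mouse. For each measure, calculate the upper quartile plus 1.5 times the interquartile range, and exclude samples above that limit from the consensus set. With only one lineage, there is no need for lineage-specific limits.
6. Compare mixed-site counts between young and old mice with a Wilcoxon rank-sum test. Report the result before and after exclusion, because the filter acts on the very quantity being studied.

The ordinary cautions still apply. Nuclear copies of mitochondrial DNA and sample contamination can create mixed calls on a well-matched reference, so inspect any mouse with an extreme count. The analysis also says nothing about variants below 15%. Within those limits, the age comparison can be read as it stands, since neither group lies farther from the reference than the other.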